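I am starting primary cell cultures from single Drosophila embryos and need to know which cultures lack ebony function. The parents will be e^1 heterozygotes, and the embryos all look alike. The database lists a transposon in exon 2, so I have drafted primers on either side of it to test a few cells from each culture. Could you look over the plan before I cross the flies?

Try those primers on dark homozygous adults first. Stocks of e^1 can give a wild-type-sized band there, so every culture would probably score as wild type. Laboratories' results are mixed, so check your own flies.

Since you only need loss of function, I would use e^11. It has a deletion of about 500 bp and no detectable Ebony protein, despite elevated mRNA. Locate the deletion, then flank it. A 1,000 bp wild-type product becomes about 500 bp in mutants. Confirm that known heterozygotes show both bands from equally small samples.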